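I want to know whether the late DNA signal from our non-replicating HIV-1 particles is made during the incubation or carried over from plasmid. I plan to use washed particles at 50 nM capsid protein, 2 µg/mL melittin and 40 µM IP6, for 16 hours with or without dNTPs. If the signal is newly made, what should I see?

**Best answer:** Leaving out one ingredient and reading only the endpoint can mislead when something else does that ingredient's job. Cells lacking a Golgi sorting factor, for example, can export cargo at normal speed through bypass tubules.

Your melittin dose invites that concern. Below about 2.5 µg/mL at your particle input, late DNA can appear without added IP6, possibly because remaining membrane steadies the core. A test of IP6 dependence would then understate the requirement.

However, you are omitting dNTPs. Membrane may well protect your cores, but it can't supply the building blocks of DNA, and carried-over plasmid is equally present in both tubes. Run the pair as planned. Expect newly made DNA to show as a clear excess with dNTPs, and treat the signal without them as your background.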